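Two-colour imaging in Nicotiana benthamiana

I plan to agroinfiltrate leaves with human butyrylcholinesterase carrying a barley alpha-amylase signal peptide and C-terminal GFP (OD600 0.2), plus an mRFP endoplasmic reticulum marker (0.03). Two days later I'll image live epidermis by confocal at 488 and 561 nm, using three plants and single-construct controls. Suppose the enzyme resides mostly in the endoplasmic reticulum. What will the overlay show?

The overlay will show green and red coinciding as a yellow polygonal network in the cell cortex, in cytoplasmic strands and in a ring around the nucleus. The shade will vary with relative expression, and some cells may lack the more dilute red marker.

Both proteins occupy the same continuous compartment, which includes the nuclear envelope. Proteases could clip off some GFP, but changing the picture would require abundant fluorescent GFP elsewhere. The signal peptide directs the fusion into the ER lumen, where proteolysis is limited, and GFP reaching the protease-rich apoplast or vacuole fluoresces poorly at their acidic pH. The shared ER pattern will therefore dominate.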